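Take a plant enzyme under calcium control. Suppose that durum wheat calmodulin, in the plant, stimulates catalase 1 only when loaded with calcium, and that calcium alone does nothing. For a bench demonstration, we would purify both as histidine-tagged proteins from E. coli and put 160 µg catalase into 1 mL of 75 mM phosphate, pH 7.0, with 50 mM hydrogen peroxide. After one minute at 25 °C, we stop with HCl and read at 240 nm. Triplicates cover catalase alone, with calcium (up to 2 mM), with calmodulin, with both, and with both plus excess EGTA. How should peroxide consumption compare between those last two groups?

I need the calmodulin to be calcium-loaded in one group and stripped in the other, so I first check whether the buffer allows that. Phosphate at 75 mM will complex calcium and may precipitate some at the top concentration. However, calmodulin needs only micromolar to tens of micromolar free calcium, and a millimolar addition should leave enough. EGTA at pH 7.0, in severalfold excess over total calcium, will bring that down to submicromolar levels. The phosphate will absorb the protons released by chelation, and the acid stop should dissolve any calcium phosphate before reading.

Could the histidine tag create or hide the effect? It would have to disrupt calcium binding, block the contact with catalase, or supply an EGTA-sensitive activity of its own. A short terminal tag lies outside the calcium-binding loops, binds calcium poorly and usually leaves calmodulin functional. It might shift the size of the response, but I see no reason for it to abolish it. Stimulation by the tag alone would also appear in the calmodulin-only group.

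I therefore expect more peroxide to be consumed with calcium plus calmodulin than with both plus EGTA, which should fall back to about the catalase-alone level. The EGTA tubes will retain more peroxide and give the higher blank-corrected absorbance at 240 nm. I would use pH-adjusted EGTA, say 10 mM, add it before the peroxide, and subtract matched acid-first zeros because the proteins also absorb. A quick trial should confirm that 160 µg leaves plenty of peroxide after one minute, so the difference remains visible.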